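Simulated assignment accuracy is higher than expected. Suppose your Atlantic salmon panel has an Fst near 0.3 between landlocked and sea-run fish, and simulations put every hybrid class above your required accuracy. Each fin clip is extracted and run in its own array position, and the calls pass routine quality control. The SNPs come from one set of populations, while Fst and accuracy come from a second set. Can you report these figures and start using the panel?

Use the allele frequencies counted from your genotype calls exactly as they stand. Salmon Fst is inflated when frequencies are estimated from DNA of many fish mixed before it goes on the array, and simulations built on those estimates may overstate a panel's power. Your fish each occupy their own array position, so that problem does not apply. There is no reason to retype samples or move the populations' frequencies toward each other.

Complete the ordinary analysis and report as follows.

1. For each population in the second set, divide the count of the chosen allele at each SNP by twice the number of fish with a call. These are the parental frequencies.
2. Calculate panel Fst with your usual estimator, such as Weir and Cockerham's. Describe it as the value for the selected panel, since markers chosen for divergence are expected to exceed the genome-wide figure.
3. Generate pure landlocked and pure sea-run genotypes from those frequencies. Cross them in the simulator to produce F1s, F2s and whichever backcrosses your monitoring needs to recognise.
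4. Classify the simulated fish with the software and probability threshold that you will use for real samples. For each class, tabulate the proportions assigned correctly, assigned wrongly and left unassigned.
5. Compare each class with your accuracy requirement. Quote the results from the second set of populations. They played no part in choosing the SNPs, so your design already addresses the optimism that comes from selecting and evaluating markers on the same data.

Good separation is what a panel of divergent markers is built to deliver. Since every class meets your requirement on independent, individually typed populations, report the Fst and simulated accuracy and put the panel into use.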